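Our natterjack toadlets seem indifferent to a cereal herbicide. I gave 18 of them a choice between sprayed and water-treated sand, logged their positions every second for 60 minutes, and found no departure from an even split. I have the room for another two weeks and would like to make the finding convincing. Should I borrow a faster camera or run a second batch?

Spend those weeks on longer recordings. Toadlets can look indifferent for an hour yet clearly avoid a surface over a day, possibly through where they eventually rest. Your result is inconclusive, and tightening its confidence interval would not limit later avoidance.

Film each animal for about 24 hours, under infrared after dark. One position every 15 minutes is plenty for estimating occupancy. Excluding boundary positions, calculate each toadlet's percentage on herbicide and compare these with 50% by a Wilcoxon signed-rank test. Record for longer if the cumulative percentage has not leveled off.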